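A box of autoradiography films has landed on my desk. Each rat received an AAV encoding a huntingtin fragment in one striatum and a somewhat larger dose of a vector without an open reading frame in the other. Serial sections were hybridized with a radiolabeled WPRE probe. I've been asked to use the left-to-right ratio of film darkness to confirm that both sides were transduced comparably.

Film darkens where probe binds accumulated RNA, so it records transcript handling alongside delivery. Non-coding RNA tends to stay punctate while coding RNA fills cells. I therefore expect a paler control side, even with its larger dose and any neuron loss opposite.

I'll skip the ratio, outline labeled territory against uninjected background, and divide its area within each striatum by total striatal area. Quantifying delivery would take vector DNA sampled before degeneration. The evidence is slim and film cannot resolve puncta, so I'll check spare sections by microscopic in situ.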